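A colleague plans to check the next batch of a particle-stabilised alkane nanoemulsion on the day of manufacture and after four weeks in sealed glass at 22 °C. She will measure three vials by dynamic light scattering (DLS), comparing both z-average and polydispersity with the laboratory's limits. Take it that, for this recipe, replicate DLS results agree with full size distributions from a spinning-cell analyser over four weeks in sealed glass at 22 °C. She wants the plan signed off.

The thing to consider in reviewing such a plan is whether droplet growth could go unnoticed. Some Pickering nanoemulsions ripen during weeks on the shelf with little movement in the z-average, although their polydispersity climbs and analytical centrifugation shows larger droplets. A stability claim is therefore weak when it rests on the z-average alone, for a recipe whose DLS results have not been compared with the whole distribution.

Here that comparison is already in place. The spinning-cell analyser is an analytical centrifuge, and its agreement with DLS covers the same formulation, container, temperature and duration that she proposes. She is also following width through polydispersity, and her three vials will show how much scatter to expect. Repeating the centrifugation on this batch would spend instrument time on a question that is already answered.

The plan is approved as written. She should take her DLS readings at the start and at four weeks, and pass the batch if both quantities remain within the existing limits.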